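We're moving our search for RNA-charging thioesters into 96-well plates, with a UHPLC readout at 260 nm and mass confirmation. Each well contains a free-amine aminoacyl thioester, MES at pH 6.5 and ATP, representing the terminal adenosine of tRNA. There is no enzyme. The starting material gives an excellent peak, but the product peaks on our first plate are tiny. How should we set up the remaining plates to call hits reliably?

Change the acceptor to unprotected adenosine before adjusting the instrument. ATP reacts poorly with these donors, as do ADP and AMP, probably because their additional negative charge makes the diol harder to deprotonate. The end of tRNA has a singly charged phosphodiester and behaves more like the nucleoside. Your present wells may therefore be false negatives, whatever detector reads them.

Use 2 mM adenosine for easy dissolution, 200 mM donor and 0.5–1 M MES at pH 6.5. Sample over at least a day at room temperature, keeping aliquots cold and mildly acidic until injection. Divide the summed UV areas of the 2′-, 3′- and bis-esters by those of all adenosine species, correcting for any response differences. Acylation at the 5′-hydroxyl should be slight, and deoxyadenosine control wells should be nearly blank.

Not every lab sees the same behaviour, so put matched adenosine and ATP wells on the next plate. Finally, confirm hits on a labelled RNA duplex using a cold denaturing gel near pH 5, remembering that tRNA's overhang may change the yield.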